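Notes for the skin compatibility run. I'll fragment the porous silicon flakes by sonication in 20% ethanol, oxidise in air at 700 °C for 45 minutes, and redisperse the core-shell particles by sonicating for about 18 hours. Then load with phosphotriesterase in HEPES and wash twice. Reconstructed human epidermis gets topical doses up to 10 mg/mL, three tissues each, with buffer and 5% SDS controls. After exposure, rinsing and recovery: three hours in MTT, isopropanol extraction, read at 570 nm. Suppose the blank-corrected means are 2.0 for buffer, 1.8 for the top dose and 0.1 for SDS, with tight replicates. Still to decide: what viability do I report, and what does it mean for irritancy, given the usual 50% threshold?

Relative to buffer, the top dose gives 1.8/2.0, or 90%, and SDS gives 0.1/2.0, or 5%, showing that the tissue responds properly to an irritant.

The main question is whether all that colour comes from cells, because freshly etched porous silicon can reduce MTT directly. Oxidation at 700 °C, however, removes the reactive surface hydrides and covers the silicon with oxide. Long sonication could expose some core, but such surfaces tend to reoxidise during dispersion, aqueous loading and washing. The particles are also applied to the stratum corneum and rinsed off, whereas MTT is normally supplied from beneath. To disguise a true viability of 50%, the residue would have to contribute 0.8 absorbance units, nearly half the signal, which is implausible for a trace of passivated material.

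Retained particles could also absorb or scatter light in the isopropanol extract, but reaching the same 0.8 units would require substantial carryover and a visibly cloudy or brown extract. A cell-free MTT incubation and a particle-only extract reading would document both points for a formal submission, though neither is likely to change the result.

The value to report is 90% viability at 10 mg/mL, alongside 5% for SDS. This is well above the 50% threshold, so the enzyme-loaded particles are non-irritant in this reconstructed epidermis test at the dose and exposure used.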